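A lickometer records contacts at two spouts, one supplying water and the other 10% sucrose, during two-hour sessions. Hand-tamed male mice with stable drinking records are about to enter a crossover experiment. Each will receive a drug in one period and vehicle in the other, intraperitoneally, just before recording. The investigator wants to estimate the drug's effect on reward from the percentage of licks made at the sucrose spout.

Let S and W be the usual sucrose and water lick counts, so that P = 100S / (S + W).

An unfamiliar injection can add E water licks while leaving S nearly unchanged, even in tame animals. The score becomes P′ = 100S / (S + W + E), and therefore P′/P = (S + W) / (S + W + E).

If E is a quarter of normal total licking, preference loses a fifth of its value without one sucrose lick being lost. Because E can change with experience, it need not cancel between a mouse's two periods.

The remedy is to bring E near zero beforehand. Estimate W from three or four uninjected sessions. Then inject vehicle before sessions on consecutive days, continuing through the crossover's non-drug days, since E can survive alternate-day injections. S carries no information about E, so judge readiness from water licks after injection. Three successive sessions with water and preference in their original ranges is a plausible, untested threshold.

Take the final vehicle sessions as baseline and analyze each spout separately. The limited evidence concerns volumes, so check licks against bottle weights.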